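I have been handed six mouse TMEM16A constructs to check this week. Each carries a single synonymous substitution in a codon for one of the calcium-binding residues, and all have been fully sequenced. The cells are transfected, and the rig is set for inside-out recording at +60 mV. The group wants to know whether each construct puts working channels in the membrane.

Can I trust calcium to reveal the channels? It becomes unreliable when an amino acid change damages the binding site. Then I would want the activator least affected by that change, such as millimolar cadmium, despite its weakness on wildtype. These substitutions are synonymous, though, so every construct encodes the wildtype protein. Expression could differ, but the calcium EC50 should still be near 1 µM. I will apply our usual saturating calcium solution soon after excision, subtract the calcium-free baseline, and compare with untransfected patches. Cadmium would add nothing.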